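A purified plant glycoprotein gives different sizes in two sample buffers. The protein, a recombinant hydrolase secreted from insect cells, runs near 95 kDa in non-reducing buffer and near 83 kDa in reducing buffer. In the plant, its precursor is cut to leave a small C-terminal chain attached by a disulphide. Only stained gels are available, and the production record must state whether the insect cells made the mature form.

Gel mobility can change on reduction without any loss of polypeptide. Soluble α2δ-1, for example, can run about 20 kDa lower while mostly uncleaved. That does not predict how this hydrolase is processed, so it needs its own test.

1. Calculate the mass of the small chain from the expected cleavage site, allowing extra for glycans.
2. Blot samples in both buffers for that chain, using a specific antibody or a C-terminal tag and a gel that retains small products. Signal in the 83 kDa band indicates uncleaved precursor. Signal that moves entirely to a small band supports maturation.
3. Obtain intact masses of desalted protein before and after reduction. A fall matching the small chain supports cleavage, and an essentially unchanged mass supports one chain. Use the unreduced measurement as the reference, because glycosylation makes sequence mass unsuitable.
4. If the results conflict, reduce again under denaturing conditions, since a surviving disulphide can conceal a cut.

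Neither test precisely measures the cleaved fraction. Until they are done, record both apparent sizes and state that processing is undetermined.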